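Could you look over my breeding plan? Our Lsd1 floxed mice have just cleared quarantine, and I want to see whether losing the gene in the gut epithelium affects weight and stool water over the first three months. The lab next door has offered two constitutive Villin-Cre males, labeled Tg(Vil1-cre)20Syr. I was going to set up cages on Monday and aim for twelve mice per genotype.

Order JAX 021504 instead. Your neighbors' line leaves roughly 10-40% of the epithelium LSD1-positive, apparently enough to keep mice healthy, while complete deletion causes poor weight gain and diarrhea. Other labs report mixed results, so check before scaling up. Stain Swiss rolls of all three small intestinal segments and colon from several knockouts for LSD1, with stroma as your positive control. PCR cannot prove completeness. Breed the cohort only if positive crypts divided by crypts scored is near zero in every segment and mouse, then weigh from two weeks old.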